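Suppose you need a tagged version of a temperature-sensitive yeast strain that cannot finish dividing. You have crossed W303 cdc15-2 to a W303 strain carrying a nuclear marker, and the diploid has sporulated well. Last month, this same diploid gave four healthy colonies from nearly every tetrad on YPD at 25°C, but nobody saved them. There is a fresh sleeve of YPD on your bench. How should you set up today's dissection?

Those four healthy colonies per tetrad settle the matter, because two of each four must have carried the mutation. Sometimes a low temperature is not enough to protect a mutant. W303 spores lacking HOF1 die on rich medium at 25°C, although most grow on synthetic glucose plates. Your spores, however, have already shown that they tolerate rich medium, so you have no reason to change it. Digest the asci, dissect onto your YPD and incubate at 25°C. Then score the tag and temperature sensitivity, and this time freeze what you need.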